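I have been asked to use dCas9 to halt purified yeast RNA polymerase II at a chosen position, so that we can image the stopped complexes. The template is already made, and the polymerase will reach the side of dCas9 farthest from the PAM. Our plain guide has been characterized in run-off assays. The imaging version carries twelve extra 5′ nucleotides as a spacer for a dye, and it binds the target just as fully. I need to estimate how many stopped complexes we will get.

Those twelve nucleotides have no pairing partner, and they sit at the end the polymerase reaches first. An advancing polymerase rezips the DNA bubble and strips the guide from its 5′ end. A loose tail probably gives that peeling a start, so I should expect fewer halted complexes than the plain guide predicts. Equal binding tells me nothing about resistance to eviction.

The evidence is slim and comes from purified E. coli polymerase, so I must check both direction and size with the yeast enzyme. I will compare the plain guide, the dye version, the same tail without dye, and a guide with a six-nucleotide 5′ inverted repeat. That repeat can pair with the displaced DNA strand and bridge the bubble, which is how an extension strengthens the block.

I will keep chase time and elongation factors fixed, and discount templates that lacked dCas9 or lost it spontaneously. A pilot will set the sample size. If the tail does leak, I will move the dye onto the protein and estimate yield from that complex.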